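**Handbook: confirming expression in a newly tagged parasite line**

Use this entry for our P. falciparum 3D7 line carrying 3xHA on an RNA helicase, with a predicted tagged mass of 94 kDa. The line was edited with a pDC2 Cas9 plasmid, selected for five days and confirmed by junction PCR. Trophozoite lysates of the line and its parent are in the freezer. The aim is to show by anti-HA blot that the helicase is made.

A quick comparison with the parent could mistake Cas9 for the helicase.

1. Check the plasmid map, because 3xHA-Cas9 can outlast selection, giving a 168 kDa band and a presumed fragment near 95 kDa. The parent shows neither.
2. Add trophozoites whose only HA-tagged protein is that Cas9. They must show the 168 kDa band to be informative about fragments.
3. Run a long gel and image everything, to separate close bands and see intact Cas9.
4. Accept only a band missing from both controls. If bands overlap, use a helicase-specific antibody, since size cannot establish identity.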